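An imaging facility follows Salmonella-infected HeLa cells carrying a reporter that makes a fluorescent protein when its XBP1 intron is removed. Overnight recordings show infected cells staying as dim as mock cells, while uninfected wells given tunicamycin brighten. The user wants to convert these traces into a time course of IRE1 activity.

Fluorescence arises after IRE1 cuts the reporter RNA and RTCB rejoins it. Signal therefore scales roughly as cleavage × fraction ligated. If infection depletes RTCB, that product can stay low despite active IRE1. Kinase signalling to JNK never enters the equation.

It follows that IRE1 needs its own measurement. Starting at 1 hour, immunoblot parallel wells and compute (phospho-Ser724/total IRE1, infected) ÷ (the same ratio, time-matched mock). Values reproducibly above one indicate activation, ideally supported by knockdown-sensitive JNK phosphorylation. Report fluorescence only as splicing. Evidence across labs is inconsistent, so check RTCB and this divergence in your reporter line.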